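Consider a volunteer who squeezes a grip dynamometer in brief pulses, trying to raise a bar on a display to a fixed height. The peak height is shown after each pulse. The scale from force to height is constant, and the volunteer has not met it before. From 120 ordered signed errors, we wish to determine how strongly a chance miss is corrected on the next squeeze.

Write the error as e[t] = m[t] + x[t], where m is a fading bias from misjudging the scale and x is self-generated fluctuation.

In the regression e[t+1] − e[t] = b0 + b1·e[t], the rate −b1 is approximately 1 − ρ, with ρ the lag-one autocorrelation. If the components are roughly uncorrelated, with variances Vm and Vx, then

ρ ≈ (Vm·ρm + Vx·ρx)/(Vm + Vx).

Gradual learning makes ρm high. A large initial misjudgment inflates Vm and thus drags the rate down. We need pulses where m has vanished.

For the final n pulses, the mean's 95% interval has width 2·t(0.975, n−1)·SE, with SE roughly the spread divided by √n. Settled pulses increase n at constant spread, whereas learning pulses increase the spread. Hence compute bisquare robust means for n = 10 through 120, choose the n minimizing this width, and fit the rate robustly there.

This argument is heuristic, so check that the chosen errors lie flat near zero and that a later start agrees. Independent noise gives ρ = 0, so compare the rate with shuffled errors.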